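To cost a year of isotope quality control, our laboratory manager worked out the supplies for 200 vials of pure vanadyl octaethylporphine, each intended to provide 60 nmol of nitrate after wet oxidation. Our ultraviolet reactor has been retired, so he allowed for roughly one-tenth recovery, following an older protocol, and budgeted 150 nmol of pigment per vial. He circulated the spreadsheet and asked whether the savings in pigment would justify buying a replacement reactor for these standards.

Both options in the spreadsheet assume that this porphyrin resists oxidation unless irradiated. Its reputation for doing so seems to come from the digestion recipe, most likely a lack of hydroxide. With sufficiently alkaline persulfate, nearly all its nitrogen becomes nitrate, so a reactor should save essentially no pigment.

He should specify 0.05 M potassium persulfate in 0.5 M sodium hydroxide, with about 1 mL added to each thoroughly dried aliquot before capping and autoclaving at 120°C for 55 minutes. At four nitrogen atoms per molecule, each vial needs 15 nmol of pigment. The annual requirement falls from 30 µmol to 3 µmol. His original portions would produce about 600 nmol of nitrate in this reagent.

The evidence comes from a single laboratory, so he should digest a few vials before finalizing the budget, checking for about 60 nmol above the blank and a δ15N that matches the elemental analyzer value. If they pass, these standards do not justify the purchase. Any future natural extracts would still need irradiation until their own split comparison showed otherwise.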